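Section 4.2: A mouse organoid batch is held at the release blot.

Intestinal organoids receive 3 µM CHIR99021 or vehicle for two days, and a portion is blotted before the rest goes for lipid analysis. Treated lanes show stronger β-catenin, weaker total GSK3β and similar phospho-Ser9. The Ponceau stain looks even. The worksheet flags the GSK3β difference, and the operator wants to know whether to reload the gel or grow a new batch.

Likely cause: This pattern fits a drug response. CHIR99021 can reduce GSK3β abundance as well as activity, as it does in SH-SY5Y cells after 24 hours at 10 µM. Reloading to equalize that band would overload the treated lanes and exaggerate β-catenin. Suspect loading, transfer or degradation when all bands fade together.

Action:

1. Amend the worksheet to allow lower total GSK3β, and assess loading from the Ponceau stain.
2. Divide each band by its lane's Ponceau signal. Divide that value by the corresponding vehicle value to get the fold change.
3. Release evenly loaded batches whose β-catenin exceeds your cutoff. Set it above vehicle scatter using several independent pilots, preferably verified by Axin2 induction. Verified batches should pass, and vehicle compared with vehicle should fail.
4. Keep phospho-Ser9 out of the decision, because the drug acts without it. Report any phospho/total ratio beside both normalized bands, since a shrinking denominator alone raises it.

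Limits: The decrease does not occur in every system or at every time point, and its mechanism is unsettled. Count it as supporting evidence only if it recurs in your organoid pilots.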